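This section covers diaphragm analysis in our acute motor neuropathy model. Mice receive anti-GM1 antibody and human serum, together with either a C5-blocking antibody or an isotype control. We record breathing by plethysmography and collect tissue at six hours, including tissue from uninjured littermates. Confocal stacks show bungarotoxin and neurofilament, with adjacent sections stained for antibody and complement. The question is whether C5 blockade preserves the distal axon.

The usual readout is neurofilament intensity or the fraction of positive endplates, but both assume that injury removes the stain. At six hours, broken neurofilament can still cover the endplate, making protected and unprotected mice look alike.

1. Set reference images from pilot injured and healthy diaphragms. The evidence for persistent fragments is narrow, so repeat this whenever antibody, strain, dose or timing changes.
2. Pick 100 or more endplates per mouse by bungarotoxin alone, so that empty ones are included.
3. With treatment concealed, call continuous branching normal, disconnected pieces fragmented, and background staining absent. Inspect breaks through the stack, because sectioning can cut healthy branches.
4. Compare groups on each mouse's percentage normal, which is 100 × normal / all scored endplates. Show all three categories, and never merge fragmented with normal, as that restores the original error.
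5. Confirm that littermates score almost entirely normal and that another blinded scorer agrees, to test your criteria.
6. Check that antibody deposition is similar across groups, to exclude unequal exposure, then see whether scores track membrane attack complex and tidal volume.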